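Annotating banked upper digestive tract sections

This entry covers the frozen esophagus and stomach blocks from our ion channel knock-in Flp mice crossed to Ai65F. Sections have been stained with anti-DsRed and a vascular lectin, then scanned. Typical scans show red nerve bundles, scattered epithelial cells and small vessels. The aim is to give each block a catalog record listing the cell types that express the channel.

Red cells arise when Flp removes a stop cassette, permanently allowing the reporter's own promoter to drive tdTomato. However, Ai65F can also produce the protein without Flp in vessels of the gut, trachea and bladder.

1. Enter red vessels provisionally as probable background, because antibody staining and recurrence across blocks cannot establish Flp dependence.
2. Section reporter-only esophagus and stomach, matching copy number, staining and scanner settings. One clean organ cannot clear another, and this background is too thinly documented to assume.
3. Compare each cell type and omit shared labeling from the expression list, since nerves may require Flp while adjacent vessels do not. Restoring an omitted type requires independent evidence.
4. Consider present or developmental expression only where controls are clean, because leak also gives label without transcript.
5. Run in situ hybridization in each tissue, and divide red, transcript-positive cells by all transcript-positive cells. This sensitivity can be high in one tissue while most expressing cells go unmarked in another. Where it is low or unknown, record unlabeled populations as undetermined.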